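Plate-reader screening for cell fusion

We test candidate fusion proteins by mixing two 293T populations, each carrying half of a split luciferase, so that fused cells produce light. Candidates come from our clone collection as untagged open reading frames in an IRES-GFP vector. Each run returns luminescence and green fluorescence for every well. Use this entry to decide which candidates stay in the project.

1. Accept clear positives as able to fuse cells. That conclusion needs no new construct.
2. Mark green wells with background luminescence as unresolved. A downstream IRES-GFP can hide a weak fusogen, and GFP, being translated independently, does not show that enough candidate was made.
3. Reclone those candidates into one backbone, untagged and alone on their transcripts, and base decisions on these plasmids. This step matters most. Include any positives you want to rank.
4. Postpone tagging. Adding a tag to the reporter construct keeps the cassette and may further impair the protein.
5. Run old and new plasmids together at 18 and 48 hours, with empty vector and a known fusogen. Check transfection with GFP in separate wells. Evidence for the cassette effect is limited and comes from microscopy, so this pairing tests it in our assay. A strong control that tolerates the cassette cannot vouch for weak candidates.
6. Confirm syncytia by staining nuclei and F-actin. Record reproducible disagreement as "fusogenic, with construct-dependent detection," and failure throughout as "no detectable fusion under these conditions."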